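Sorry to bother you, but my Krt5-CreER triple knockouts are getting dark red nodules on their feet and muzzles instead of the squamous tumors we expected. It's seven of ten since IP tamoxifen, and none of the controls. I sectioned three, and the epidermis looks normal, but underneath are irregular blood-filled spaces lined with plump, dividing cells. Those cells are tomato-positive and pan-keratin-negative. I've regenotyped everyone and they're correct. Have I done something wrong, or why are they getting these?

Nothing here suggests you made a mistake. These sound like angiosarcomas, and the tomato signal suggests Cre recombined in endothelial cells or their precursors. Even rare off-target activity can matter when three suppressors go at once, and IP tamoxifen reaches those cells everywhere. Their tumors may simply outrun the squamous ones.

The less likely alternative is a carcinoma that has lost keratin and mimics vessels, though normal overlying epidermis argues against it. Stain your existing sections for ERG, CD31 and p63. Tomato-positive lining cells with ERG and CD31 would establish endothelial identity, while p63 would favor carcinoma. Have a pathologist read the H&E, and check tomato with an antibody, since blood autofluoresces. Also check that the epidermis is tomato-positive, to confirm you hit your intended target.

For the next cohort, switch to topical 4-hydroxytamoxifen on a small shaved patch of back skin. Pilot a few low doses, let it dry and limit grooming, because ingestion spreads the induction. If vascular tumors persist, try K14-CreER, first checking with a reporter that it spares endothelium.

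Please show the vet your affected mice now, as foot and muzzle lesions can bleed and interfere with walking or eating. Watch for pallor, and examine liver, spleen and lungs at necropsy for internal tumors.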